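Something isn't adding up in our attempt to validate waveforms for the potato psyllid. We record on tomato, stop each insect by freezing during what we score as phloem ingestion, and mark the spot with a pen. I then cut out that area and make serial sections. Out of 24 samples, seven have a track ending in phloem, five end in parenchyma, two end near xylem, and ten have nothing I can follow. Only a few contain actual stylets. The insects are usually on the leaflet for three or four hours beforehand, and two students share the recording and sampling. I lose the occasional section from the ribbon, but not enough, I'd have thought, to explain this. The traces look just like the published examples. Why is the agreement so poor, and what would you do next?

Most likely you're often following earlier probes. In three or four hours a psyllid can leave several salivary sheaths, and a pen mark can't identify the last. Stylets may also be withdrawing during slow freezing or being pulled out by the wire or a direct stream of nitrogen, while the blanks suggest missed sites.

First, rescore blind, counting only tracks containing stylet tips in complete series. If those end in phloem, sampling is your problem. Split the results by student and watch how each freezes.

Next time, use a fresh leaflet with the psyllid hanging underneath and freeze about ten minutes into the first phloem ingestion bout. While still recording, pour liquid nitrogen on the upper face so the leaflet shields the insect. This helps with aphids, though half or more still fail, so check retention with your psyllids. Photograph the position, cut the wire, and section a 2 to 3 mm piece centred on the insect, or its embedded stylets if the body breaks off.

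If stylets still disappear, use recordings with just one probe. Revisit the waveform scoring if confirmed tips lie outside phloem.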